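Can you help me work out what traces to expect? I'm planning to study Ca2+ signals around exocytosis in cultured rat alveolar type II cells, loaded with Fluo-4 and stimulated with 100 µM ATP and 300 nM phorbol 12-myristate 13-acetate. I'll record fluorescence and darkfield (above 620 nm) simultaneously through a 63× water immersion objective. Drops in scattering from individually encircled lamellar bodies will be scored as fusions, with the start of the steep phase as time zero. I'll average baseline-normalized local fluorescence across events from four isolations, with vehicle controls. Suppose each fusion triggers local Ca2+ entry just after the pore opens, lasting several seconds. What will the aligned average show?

The shape of the average depends on how well the darkfield drop marks pore opening and how faithfully Fluo-4 follows Ca2+. Lamellar bodies scatter strongly because of their tightly packed lipid layers. When the pore opens, the contents begin to hydrate and scattering falls, so the start of the steep phase is a good marker on your timescale. Fluo-4 responds within milliseconds, and illumination above 620 nm is well separated from its green emission.

A vesicle could also dim by moving out of focus or out of its circle. To change the result, though, such events would have to make up much of your sample. These are large, slow-moving organelles, and drift usually produces a gradual change or affects neighbors together, unlike the abrupt fall of a single vesicle. With ATP and phorbol ester strongly driving secretion, real fusions should dominate, and the vehicle controls will show how rare drops are without stimulation. A few miscounted events would contribute no time-locked Ca2+ rise, so they would slightly lower the average peak without moving it.

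ATP will also produce a cell-wide Ca2+ rise, but fusions occur at varied delays after it. Once you align on fusion and normalize to the preceding baseline, that response contributes mainly a gently sloping background. Small errors in assigning time zero will round off the onset by a frame or two.

Expect a fairly level trace near F/F₀ = 1 before fusion, followed by a clear rise beginning at or just after the fall in scattering. It should peak within roughly the first few seconds and decay toward baseline over several more as entry stops and Ca2+ is cleared. The aligned average will show a transient local Ca2+ increase that follows fusion.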